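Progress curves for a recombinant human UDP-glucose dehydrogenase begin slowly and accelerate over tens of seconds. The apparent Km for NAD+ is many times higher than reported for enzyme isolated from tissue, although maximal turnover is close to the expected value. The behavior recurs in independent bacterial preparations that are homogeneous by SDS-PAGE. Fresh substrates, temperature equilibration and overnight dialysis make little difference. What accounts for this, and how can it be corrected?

The likeliest cause is UDP-4-keto-xylose carried through from the bacteria. Like the natural feedback inhibitor, UDP-xylose, it stabilizes an inactive hexamer and interferes with NAD+ binding. Slow displacement explains the lag, which can look intrinsic, and the high apparent Km with normal turnover. It survives high salt, dialysis and gel filtration. Tag interference or hexamer dissociation is less likely.

1. Refit the existing curves with an exponential approach to steady state, since early rates distort Km further.
2. Boil a concentrated, imidazole-free aliquot for one minute, spin it, and examine the supernatant for absorbance near 262 nm and inhibition of fresh enzyme. Identify any ligand by LC-MS.
3. With His-tagged enzyme on the affinity column, wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes, allowing roughly 20 column volumes. Omit glycerol, which complexes borate and lowers the pH. Cobalt resin works and Ni-NTA should, but check the wash for lost protein. Elute and dialyze.
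4. Repeat the boiling test, extending the wash if nucleotide remains. The lag should vanish, and return after five minutes of preincubation with 1 µM UDP-xylose.
5. Remeasure at the pH and temperature used for the tissue enzyme, since pH strongly affects the kinetics. Use little enzyme so that inhibitory NADH stays low. Mild negative cooperativity for NAD+ is normal.

If borate fails, try incubating and washing with about 1 mM UDP-glucose and 5 mM NAD+, then gel filtration, or activated charcoal at some cost in protein. An arnA deletion host should not make the inhibitor. If no ligand is found, cleave the tag and check assembly by SEC-MALS or mass photometry.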